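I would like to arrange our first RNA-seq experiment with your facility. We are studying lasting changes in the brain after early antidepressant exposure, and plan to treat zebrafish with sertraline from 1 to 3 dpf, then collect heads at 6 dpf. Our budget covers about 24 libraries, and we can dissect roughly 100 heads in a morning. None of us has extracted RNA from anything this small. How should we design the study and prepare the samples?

I would run vehicle and two sertraline concentrations across eight independent clutches, giving 24 libraries.

1. Pilot doses, perhaps 0.1 and 1 µM, checking for normal development, and practise extracting spare heads.
2. Split each clutch across treatments with matched DMSO, renew daily and wash thoroughly at 3 dpf. Washed larvae may retain sertraline, so measure it in pilot heads by LC-MS/MS at 3 and 6 dpf. If it persists, collect later or report that expression changes could reflect continuing exposure.
3. Pool 15 heads per library, collecting two complete clutches (90 heads) at the same hour on four mornings. Stagger spawning accordingly.
4. Anaesthetise, cut at a consistent landmark and freeze on dry ice. Keep or remove eyes consistently.
5. Homogenise thoroughly and use a micro column kit with DNase, balancing treatments across batches. Aim for at least 200 ng and RIN 8.
6. Request stranded poly(A) libraries at 25 to 30 million reads each, and include clutch in the analysis.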